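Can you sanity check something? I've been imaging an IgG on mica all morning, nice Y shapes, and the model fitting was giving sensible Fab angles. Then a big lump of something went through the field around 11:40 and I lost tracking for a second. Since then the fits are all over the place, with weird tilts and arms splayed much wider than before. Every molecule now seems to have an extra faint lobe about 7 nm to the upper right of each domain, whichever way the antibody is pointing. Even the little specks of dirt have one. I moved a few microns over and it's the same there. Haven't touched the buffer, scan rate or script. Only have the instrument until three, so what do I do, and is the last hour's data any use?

You almost certainly have a double tip, because the lump either stuck to the probe or chipped it. A ghost at a fixed offset on everything, including dirt, is the classic sign, and the fitting is tilting and splaying the arms to explain the extra lobes.

- Give cleaning five minutes at most. On an empty patch, raise the amplitude and lower the setpoint for a few seconds, then return to gentle settings and check a speck of dirt.
- If the ghost remains, change the cantilever. Rinse the holder and use fresh, filtered buffer in case there is more debris. You can keep the sample if it stays wet and looks clean.
- Before recording again, check that specks look single and the antibodies have three lobes, then update the tip radius in your fitting. Leave the reanalysis until after three.

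Everything before 11:40 is fine, but exclude all the fitted angles and tilts since then. The 7 nm offset is about the length of a Fab, so ghosts overlap real domains, and I wouldn't trust deconvolution to rescue them. Those movies are still usable for counting molecules and rough tracking, provided you don't count the ghosts. Note the collision frame as your cutoff, and check a speck again after any future bump.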